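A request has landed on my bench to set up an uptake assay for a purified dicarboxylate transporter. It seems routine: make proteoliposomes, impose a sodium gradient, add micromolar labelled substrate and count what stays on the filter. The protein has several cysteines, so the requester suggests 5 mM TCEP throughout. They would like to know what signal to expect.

Before promising a signal, I should ask what else in the tube resembles the substrate. The site probably recognises a pair of carboxylates, and TCEP has three. I cannot dismiss it on size, since the unbound portion could sit in solvent. My answer has to be that uptake may be close to background even with healthy protein.

Would weak binding be enough? For competition, the surviving fraction is (Km + S)/(Km(1 + I/Ki) + S), with substrate concentration S, additive concentration I and inhibition constant Ki. If S equals Km and I suppose a Ki of 0.5 mM, then 5 mM leaves only a sixth.

So every millimolar polycarboxylate stays under suspicion until titrated. If a reductant is necessary, I will propose 5 mM β-mercaptoethanol or at most 0.5 mM TCEP. Those starting points come from a single transporter, so I will verify them against additive-free rates and protein-free blanks, keeping pH and cations identical. If high TCEP inhibits, I will see whether more substrate reverses it before naming a mechanism.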